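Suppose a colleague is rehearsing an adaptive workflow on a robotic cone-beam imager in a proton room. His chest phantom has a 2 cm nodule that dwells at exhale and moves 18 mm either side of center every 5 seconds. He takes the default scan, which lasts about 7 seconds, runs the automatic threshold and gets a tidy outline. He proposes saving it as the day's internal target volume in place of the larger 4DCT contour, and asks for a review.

The replacement should not be approved. His scan covers little more than one breath, and on any scanner such a scan can under-represent positions that the target visits briefly. The loss need not be a thin fringe. With a similar phantom on a photon treatment unit, the contourable envelope can collapse to about the size of the nodule, leaving out roughly two-thirds of the motion volume. Whether this imager loses as much needs checking, and a tidy outline offers no assurance.

He should first measure the contour along the direction of travel. A 20 mm nodule with 36 mm of travel should span about 56 mm.

He should then acquire a scan of about 60 seconds with the drive unchanged, align it on the phantom body, and overlay both cone-beam contours on the 4DCT maximum intensity projection. That costs about a minute and some imaging dose.

He should keep the 4DCT contour and, once the slow scan is shown to cover the path, make it the workflow's daily image for motion this large.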